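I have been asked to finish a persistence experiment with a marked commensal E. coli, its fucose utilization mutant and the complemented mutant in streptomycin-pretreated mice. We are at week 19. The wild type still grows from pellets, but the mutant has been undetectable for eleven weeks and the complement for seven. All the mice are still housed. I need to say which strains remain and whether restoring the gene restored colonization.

Pellets only tell me about shedding. Strains missing from feces this long can persist inside, sometimes at 10 to 100 times the fecal detection limit. I will keep every mouse to the common endpoint, take a last pellet, and collect proximal small intestinal, ileal, cecal and colonic contents separately. I will weigh, homogenize, dilute and plate each on our fecal selective agar, then compare CFU/g and positive fractions by segment. The complement could still match the wild type internally, so my verdict on rescue waits for those plates.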